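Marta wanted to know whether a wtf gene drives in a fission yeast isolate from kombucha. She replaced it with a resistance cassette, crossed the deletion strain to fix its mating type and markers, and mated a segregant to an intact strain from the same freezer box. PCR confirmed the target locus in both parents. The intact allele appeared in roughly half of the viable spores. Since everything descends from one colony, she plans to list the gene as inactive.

Both parents were checked only at the target, although at least one has been through meiosis since that founding colony. In an ordinary cross, gene conversion can copy part of a driver into a paralog, making it an antidote to that driver. In one parent, such a suppressor can weaken drive. In both, it can hide drive completely. How often this happens is unknown, so Marta needs to examine her own stocks.

She should rank the other wtf genes by protein similarity to the target's poison, favoring antidote-only copies and including imperfect matches. In both strains she actually mated, she should amplify the target and these candidates from unique flanking DNA and Sanger-sequence them completely, since band sizes miss substitutions. Alignment to the reference, the other parent and the driver will expose copied tracts, especially in the last exon, and altered repeat counts.

Any suspect should be deleted in both parents and the crosses compared. If drive remains absent, she should test one integrated copy in a divergent isolate against an empty vector before writing "inactive."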